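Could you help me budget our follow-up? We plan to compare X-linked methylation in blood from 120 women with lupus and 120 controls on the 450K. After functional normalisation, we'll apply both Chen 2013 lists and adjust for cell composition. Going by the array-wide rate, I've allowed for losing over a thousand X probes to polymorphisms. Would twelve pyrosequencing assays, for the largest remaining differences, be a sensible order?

Before fixing that number, look at how the candidates will be chosen. You are applying a borrowed list's overall exclusion rate to one small part of the data. A list can flag only what its sources covered, and a large total easily hides an empty section. Everything in that section then passes, just as if it had been examined and found sound.

For you, that section is X. The Chen polymorphic list contains no X or Y probes, probably because of the variant release behind it. You would lose none at that step, and a genotype imbalance between your groups could appear as a large methylation difference. Some of your twelve assays could be spent chasing it. The gap is easy to miss, since the companion cross-reactive list does cover both chromosomes.

X losses can't be scaled from the array-wide rate, so join each list to the manifest and count unique probes by chromosome. Keep the cross-reactive list, but take polymorphisms from a more recent annotation with X coverage, such as dbSNP 147, ideally considering each probe's last five bases and extension site. At minor allele frequencies above 1%, allow for roughly 150–180 of the 11,232 X probes to go. Rank the differences after that, and order assays for up to twelve convincing survivors.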